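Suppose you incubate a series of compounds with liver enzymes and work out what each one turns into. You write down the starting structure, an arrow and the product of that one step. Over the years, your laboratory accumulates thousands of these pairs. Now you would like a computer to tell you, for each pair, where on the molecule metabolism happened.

Notice that you never wrote down where the new atoms came from. Given that gap, atom mappers are not interchangeable. RXNMapper may explain a new hydroxyl by relocating an oxygen already present, which is probably why it loses fifteen to twenty points of exact accuracy to plain maximum common substructure alignment. Begin with that alignment. Don't blame machine learning generally, because LocalMapper holds its own. This ranking has only narrow support, so label a random sample yourself and count fully and partly correct answers separately. Accepting any overlap would hide the damage.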